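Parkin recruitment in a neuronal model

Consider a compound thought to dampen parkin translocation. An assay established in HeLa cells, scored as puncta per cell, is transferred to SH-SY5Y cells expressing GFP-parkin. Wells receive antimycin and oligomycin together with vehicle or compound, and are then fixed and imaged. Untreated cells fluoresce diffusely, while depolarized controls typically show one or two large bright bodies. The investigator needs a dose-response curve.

Build the curve from two measurements per cell: the summed area of all puncta, and mean punctum intensity divided by mean intensity of the remaining cytoplasm. Verify that segmentation keeps large bodies. Report the fraction of cells lacking puncta, whose area is zero and whose ratio is undefined.

The HeLa score assumes that more parkin produces more objects. Here it mainly produces bigger, brighter ones, and a partly inhibited cell may retain just as many. Counts can thus register depolarization clearly while understating the compound's effect, and should be secondary.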